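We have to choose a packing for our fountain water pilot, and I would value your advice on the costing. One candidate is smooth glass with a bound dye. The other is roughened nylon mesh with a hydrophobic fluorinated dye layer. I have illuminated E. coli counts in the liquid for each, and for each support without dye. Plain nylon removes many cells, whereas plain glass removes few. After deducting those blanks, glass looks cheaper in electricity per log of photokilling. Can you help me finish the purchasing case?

Hold the order, because that ranking could reverse. Fluorinated coatings can almost eliminate adhesion to rough polymers, so deducting plain nylon's loss may understate killing and inflate the mesh's cost. Evidence is limited, so check your materials.

Test each packing dyed and plain, lit and dark, in matched triplicates. With L = log10(initial count / final count), calculate [L(dyed, lit) − L(dyed, dark)] − [L(plain, lit) − L(plain, dark)]. Divide electricity used by this value, at equal water volumes, and rank again. Negligible dyed dark loss, with matching plain runs, earns the mesh full credit.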